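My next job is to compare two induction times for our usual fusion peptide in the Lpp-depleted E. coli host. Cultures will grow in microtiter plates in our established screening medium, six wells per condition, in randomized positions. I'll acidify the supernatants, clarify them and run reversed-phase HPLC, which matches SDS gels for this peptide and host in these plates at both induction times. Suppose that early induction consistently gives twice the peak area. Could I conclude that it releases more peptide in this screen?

Edge evaporation is what everyone will ask about, but randomizing the wells keeps it from systematically favouring either condition.

What gives me pause is extracting a product from cells that can shed bits of envelope. A target reads low if it is enclosed in something that withstands the extraction. After strong knockdown in stirred tanks, acid and HPLC can lose nearly the whole signal, probably to outer membrane vesicles, so those samples need SDS and a Tricine gel.

Mine are microtiter cultures, though, and with this peptide, host and medium, that is where HPLC works. Why plates differ is uncertain, but my comparison doesn't depend on the explanation. I'll use the normal acid preparation, convert areas with the standard curve, and compare the two sets of wells. A consistent doubling would mean that early induction releases about twice as much peptide in these plates.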